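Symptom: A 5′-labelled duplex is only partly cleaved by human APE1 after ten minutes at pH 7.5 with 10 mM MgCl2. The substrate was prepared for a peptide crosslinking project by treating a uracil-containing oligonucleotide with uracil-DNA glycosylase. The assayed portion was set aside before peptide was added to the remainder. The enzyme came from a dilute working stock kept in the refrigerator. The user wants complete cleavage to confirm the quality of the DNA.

The usual remedy is to add more, fresh enzyme in the same buffer, and its flaw is that it fails when a peptide-thiazolidine occupies the abasic site. Such adducts barely respond to micromolar APE1 in 10 mM magnesium. They call for 0.1 mM MgCl2 at pH 6.8, around 20 nM enzyme, longer incubation and a 3′ label to verify that the product retains the adduct.

This portion never met the peptide. Its lesion is an ordinary abasic site, so keep the standard buffer and the 5′ label, and apply the usual remedy. Weak enzyme, leftover uracil and poor annealing are the likely faults.

1. Dilute APE1 freshly from the frozen stock into buffer containing BSA. Dilute enzyme can lose activity during storage.

2. Anneal 60 fmol of labelled strand to 200 fmol of complement per 10 µl reaction. APE1 works much better on duplex DNA. Avoid heating strands that already contain abasic sites, because they break easily.

3. Prepare 20 mM HEPES-NaOH pH 7.5 containing 10 mM MgCl2, 50 mM NaCl, 5 mM DTT and 0.2 mg/ml BSA.

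4. Incubate with 0.1, 1 and 10 nM APE1 at 30°C, taking samples at 0, 5, 10 and 20 minutes into formamide with excess EDTA. Active enzyme at about 0.1 nM should cut ordinary sites within ten minutes.

5. Include a tube without enzyme, a lesion-free duplex and a trusted abasic or tetrahydrofuran duplex.

6. Run 20% urea-PAGE and calculate the cleaved fraction as product divided by product plus intact strand. Compare it with the enzyme-free lane.

If fresh enzyme completes the reaction, discard the old dilution. If the trusted duplex also stays intact, replace the enzyme or remake the buffer. If only the new substrate leaves a constant uncut fraction, repeat the glycosylase treatment and check annealing. Accept the DNA when cleavage is nearly complete and depends on both APE1 and the lesion.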